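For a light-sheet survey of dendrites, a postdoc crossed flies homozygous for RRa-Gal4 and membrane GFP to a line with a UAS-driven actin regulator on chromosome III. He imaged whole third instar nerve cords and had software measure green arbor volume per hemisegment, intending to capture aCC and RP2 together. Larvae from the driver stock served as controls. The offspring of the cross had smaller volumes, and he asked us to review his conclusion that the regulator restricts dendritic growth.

These volumes are sums of voxels bright enough to pass a threshold, so they depend on which cells express GFP and how strongly. His controls carry two driver-reporter chromosomes, which should reveal both aCC and RP2. His experimental larvae carry one, which usually reveals only aCC by this stage. Losing a neuron from the image could shrink the measured volume without altering any dendrite.

That pattern has not held uniformly across labs, so he should check his stacks for an RP2 soma posterior to each aCC. GFP and HRP staining of body walls offers another check: muscle 1 should remain labeled while muscles 2, 9 and 10 lose GFP.

To study both cells, he needs to recombine the effector onto the driver chromosome in females, verify all three transgenes, and cross the recombinant to the homozygous driver. With a Tubby-marked balancer, he can select non-Tubby larvae, which match his controls in dosage. He should then confirm overexpression in each neuron. His present images can still address aCC if he adds controls from a driver-by-wild-type cross.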